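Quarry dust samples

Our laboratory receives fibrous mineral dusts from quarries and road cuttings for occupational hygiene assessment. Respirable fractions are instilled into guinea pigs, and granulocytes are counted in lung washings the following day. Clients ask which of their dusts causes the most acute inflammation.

1. Reserve animals in each group for histology without lavage, matching dose and timing. Washings can understate long-fibre inflammation enough to swap rankings, possibly because congested areas shed few cells.
2. Grade coded sections from every lobe, because infiltrates, granulomas and thickening occur in patches.
3. Rank using grades and counts together, since only two low results justify "weak". Record badly damaged lungs with modest counts as tied or unresolved.
4. Run a long-fibre control, because evidence on this bias is scant. If only histology detects it, distrust the order from washings.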